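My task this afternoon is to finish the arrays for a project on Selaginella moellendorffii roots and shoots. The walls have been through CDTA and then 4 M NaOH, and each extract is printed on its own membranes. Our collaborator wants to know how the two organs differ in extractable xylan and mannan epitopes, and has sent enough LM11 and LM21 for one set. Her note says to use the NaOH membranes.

With spikemoss, the customary division of antibodies fails when pectin is the target, because those epitopes emerge mainly in alkali and probing only CDTA misses them. This request concerns only xylan and mannan. Their signals in this plant fall almost entirely in NaOH, so her choice is right and the CDTA membranes can stay in the drawer.

I will probe the NaOH set with LM11 and LM21, subtract background, and compare roots with shoots for each antibody using unsaturated spots that represent equal amounts of starting wall.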